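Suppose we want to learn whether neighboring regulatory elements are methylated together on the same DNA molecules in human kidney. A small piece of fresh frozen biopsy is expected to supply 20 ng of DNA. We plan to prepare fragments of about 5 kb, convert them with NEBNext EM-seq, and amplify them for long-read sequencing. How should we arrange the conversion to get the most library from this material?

Start with what produces a read. TET2 oxidation helps protect modified cytosines, APOBEC deaminates the unprotected ones, and PCR copies strands that remain continuous between adapters. Because APOBEC needs single-stranded DNA, every useful template must be both separated and unbroken.

Formamide lowers the melting temperature, so adding more allows separation with less heat. For scarce, long DNA, about 67% formamide at 80 °C yields more library than the customary 20% at 85 °C. Whether this reflects less breakage or better separation has not been tested. The recipe was established with human cell-line DNA and also works on fresh frozen tissue.

The volumes follow from a 20 µL denaturation. We need 0.67 × 20 = 13.4 µL of formamide, leaving 6.6 µL for eluting the DNA after oxidation and bead cleanup. Dilution into a 100 µL deamination gives 13.4/100, or about 13% formamide, in which APOBEC remains active.

For the kidney sample, then, mix those volumes, heat at 80 °C for 10 minutes, chill immediately, and add the deamination reagents with no intervening purification.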